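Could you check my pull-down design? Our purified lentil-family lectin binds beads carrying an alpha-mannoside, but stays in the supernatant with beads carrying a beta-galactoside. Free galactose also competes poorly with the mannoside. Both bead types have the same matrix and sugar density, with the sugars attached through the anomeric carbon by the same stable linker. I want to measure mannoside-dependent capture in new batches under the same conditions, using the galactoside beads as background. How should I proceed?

A negative result with a tethered sugar tells you about that sugar in its tethered form. Trouble arises when someone extends it to free sugar, which might enter a separate pocket with its anomeric hydroxyl buried and never disturb a competition assay. Your control, however, is the very immobilised galactoside you tested. Its anomeric position carries the linker, so such a pocket could not contribute to capture. Go ahead with your design.

1. Mix equal amounts of lectin with equal volumes of each bead type, in replicate, keeping the mannoside beads below capacity.
2. Use the same buffer, incubation time and washes throughout.
3. Release the retained protein with SDS sample buffer and quantify it alongside a dilution series of the input.
4. Calculate the specifically captured fraction as (protein on mannoside beads − protein on galactoside beads)/input protein.

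You need no solution affinity measurement for this comparison. In your methods, describe the background as capture on immobilised beta-galactoside, and specify the linker.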